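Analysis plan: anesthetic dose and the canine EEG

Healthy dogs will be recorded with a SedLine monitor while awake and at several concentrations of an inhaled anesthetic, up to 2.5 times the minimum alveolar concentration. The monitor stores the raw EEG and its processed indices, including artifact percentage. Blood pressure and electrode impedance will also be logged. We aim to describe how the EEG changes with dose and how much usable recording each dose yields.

No epoch will be excluded on artifact percentage alone. SedLine sometimes flags heavily suppressed EEG in motionless dogs, so a simple cutoff could remove the deepest periods and understate suppression.

We will export artifact, suppression ratio, muscle activity and raw EEG together, then inspect flagged stretches. Nearly flat traces with little muscle activity and acceptable impedance will be retained as probable suppression and checked against dose and blood pressure. High muscle activity will be read as probable movement, and poor impedance as a probable electrode fault.

Because low artifact does not rule out heavy suppression, we will calculate 100 × suppressed time / total time from the raw trace in every condition and compare it with the monitor's ratio. Each dog will be summarized per condition before averaging. We will report data lost per condition and results with and without exclusion.

Average artifact at peak suppression may lie well above the awake value under sevoflurane but below it under isoflurane or propofol. The evidence is limited and the difference unexplained, so pilot recordings will establish what our protocol produces.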